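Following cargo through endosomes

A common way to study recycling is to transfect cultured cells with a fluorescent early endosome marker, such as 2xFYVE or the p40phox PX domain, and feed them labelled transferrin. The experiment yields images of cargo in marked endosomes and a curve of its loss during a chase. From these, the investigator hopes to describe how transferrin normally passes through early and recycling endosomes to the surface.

These markers can change the route being studied. By sequestering PI3P, they can act like Vps34 inhibitors, scattering Rab11a and eliminating the pericentriolar recycling compartment. Transferrin still leaves on time, apparently straight from early endosomes, so the curve conceals the loss. Dim cells can be affected too.

Test the compartment by imaging it. Load transferrin for 45 minutes, fix, and stain Rab11a and γ-tubulin. Take confocal stacks, because the cluster lies under the nucleus in roughly a fifth of normal cells. Divide the background-corrected Rab11a signal in the juxtanuclear, subnuclear and peripheral zones by the cell total, and calculate three-dimensional Manders overlap of transferrin with Rab11a. Normally, about half of Rab11a is juxtanuclear.

Plot both measures against marker brightness, alongside untransfected neighbours and cells expressing the tag alone or a non-binding mutant. If no expression level matches these controls, describe the route in probe-free cells stained for EEA1.

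The evidence is mainly qualitative and comes from fibroblasts after about two days of expression, so other conditions need this comparison too.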